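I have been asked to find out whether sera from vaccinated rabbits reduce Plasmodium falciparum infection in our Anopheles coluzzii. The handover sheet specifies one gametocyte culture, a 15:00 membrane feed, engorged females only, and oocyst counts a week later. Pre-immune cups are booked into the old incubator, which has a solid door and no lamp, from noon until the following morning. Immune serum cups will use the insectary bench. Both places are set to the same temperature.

That incubator would give my controls extra darkness, which increases both the proportion infected and the oocyst load. A useless serum could then look protective. Feeding at one hour and picking full females will not protect me, because the effect occurs even when meals are similar.

I will give both groups three dark hours before the meal, cover them with foil while they feed, and box them in opaque containers for about 18 hours. Each location will hold both serum groups, and everything will then return to the normal 12:12 cycle.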